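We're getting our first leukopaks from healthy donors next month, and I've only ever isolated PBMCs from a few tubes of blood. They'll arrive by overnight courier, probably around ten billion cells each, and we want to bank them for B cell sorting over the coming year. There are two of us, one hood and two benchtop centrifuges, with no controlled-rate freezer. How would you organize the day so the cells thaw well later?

I'd process one pak per day, freeze it the day it arrives, and work in batches so cells never wait in DMSO. Passive freezing containers work well. Leukopaks are already mostly mononuclear, so skip Ficoll unless red cell or granulocyte contamination is heavy.

At 100 million cells per 1 mL vial, you'll need about 100 prelabeled vials and nine 12-place containers. Clear the freezer space and chill the medium beforehand, and allow four to six hours.

- On arrival, drain the bag, dilute with at least an equal volume of calcium-free PBS containing 2% FBS and 2 mM EDTA, and count with AO/PI. Expect viability above 90%.
- Spin at 300 to 400 g for 10 minutes using both centrifuges. Wash twice at 150 to 200 g for 10 to 15 minutes, at room temperature with the brake off, to remove platelets. Aspirate carefully because the pellets are loose.
- Pool, recount and hold the cells cold, pelleting enough for about 25 vials at a time.
- Resuspend in cold FBS, then slowly add an equal volume of cold 20% DMSO in FBS. CryoStor CS10 is a good serum-free alternative.
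- Have one person fill vials while the other runs spins and gets each batch to minus 80 within ten minutes of adding DMSO. Transfer to liquid nitrogen the next day.

If you're hunting rare B cells and would thaw many vials per sort, consider negative selection before freezing, banking 10 million B cells per vial. It saves considerable space, but adds cost and an hour or two, so I'd try it on part of the second pak.

Freeze a few small test vials and thaw one after a week, diluting into warm medium with DNase. Look for viability above 80% and run your sorting panel, expecting roughly 3 to 10 million B cells per full vial. Ask the supplier now for temperature-controlled, early-week delivery, because a delayed pak suffers however well you freeze it.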